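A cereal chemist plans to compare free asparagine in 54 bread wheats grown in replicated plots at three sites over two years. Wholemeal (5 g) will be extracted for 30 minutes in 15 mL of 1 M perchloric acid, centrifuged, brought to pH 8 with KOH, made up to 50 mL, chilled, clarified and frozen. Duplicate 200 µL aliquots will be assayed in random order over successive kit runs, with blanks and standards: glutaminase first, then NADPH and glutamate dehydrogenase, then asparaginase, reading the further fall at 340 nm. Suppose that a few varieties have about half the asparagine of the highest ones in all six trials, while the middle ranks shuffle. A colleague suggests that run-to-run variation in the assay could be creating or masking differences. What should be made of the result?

Free asparagine dissolves readily in perchloric acid, which also precipitates proteins and stops enzymes that might release or consume it. Acid can hydrolyse its amide, but 30 minutes without heating should cost very little. Some extract stays in the pellet, and without a rinse or volume correction this could lower absolute values by roughly a third. That fraction should be similar among wholemeals milled alike, however, whereas a false twofold difference would require recovery to halve in particular varieties. Neutralisation and chilling remove potassium perchlorate while leaving asparagine dissolved, and freezing preserves it.

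In the cuvette, asparagine is measured as ammonia, so other ammonia sources could interfere. Here, glutaminase first releases the ammonia from glutamine, and glutamate dehydrogenase consumes that along with any already present. Only the subsequent fall is assigned to asparagine. Exhausting the NADPH would compress high readings, but roughly 2 to 10 mmol of asparagine per kilogram gives 40 to 200 nmol per aliquot, or an absorbance fall of roughly 0.1 to 0.55 in a typical cuvette assay. The background in sound grain should leave enough NADPH for that.

Run-to-run variation is probably a few percent to perhaps ten percent, and the standards would expose larger shifts. Because the order is random, it adds scatter without consistently favouring any variety. It could swap close neighbours, but could not plausibly halve the same varieties in six separate trials.

The consistently low varieties should therefore be accepted as having about half the free asparagine of the highest across the environments tested. The shuffling in the middle is expected when small genetic differences meet site, season, plot and assay variation, so those varieties should not be finely ranked. The colleague's concern applies to such close comparisons and does not undermine the main result.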